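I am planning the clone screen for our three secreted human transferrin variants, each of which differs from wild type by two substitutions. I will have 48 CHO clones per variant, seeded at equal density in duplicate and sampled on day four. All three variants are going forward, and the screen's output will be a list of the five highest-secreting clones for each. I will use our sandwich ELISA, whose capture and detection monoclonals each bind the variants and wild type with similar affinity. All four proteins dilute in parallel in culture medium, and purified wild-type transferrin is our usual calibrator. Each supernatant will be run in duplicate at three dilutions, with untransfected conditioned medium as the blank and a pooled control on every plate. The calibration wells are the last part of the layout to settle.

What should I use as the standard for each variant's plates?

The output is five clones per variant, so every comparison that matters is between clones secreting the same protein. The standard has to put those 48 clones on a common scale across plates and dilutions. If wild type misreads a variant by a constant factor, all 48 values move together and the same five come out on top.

Could such a factor affect any decision here? It need not be small, since the affinity of each antibody alone does not tell me how well a captured protein is detected. That would matter if I were choosing between variants by yield or reporting absolute titers. But all three are going forward, and I only need an order within each, so even a severalfold bias would leave the lists unchanged.

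An error that varied with concentration could reorder clones read at different dilutions, but all four proteins dilute in parallel in culture medium. The three dilutions should expose saturation, the conditioned medium blank covers background, and the pooled control will show drift between plates. Purifying three matched standards would therefore add work without changing which clones I pick.

I will use our usual purified wild-type transferrin on every plate for all three variants, label the readings as wild-type equivalents, and run the screen as planned.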